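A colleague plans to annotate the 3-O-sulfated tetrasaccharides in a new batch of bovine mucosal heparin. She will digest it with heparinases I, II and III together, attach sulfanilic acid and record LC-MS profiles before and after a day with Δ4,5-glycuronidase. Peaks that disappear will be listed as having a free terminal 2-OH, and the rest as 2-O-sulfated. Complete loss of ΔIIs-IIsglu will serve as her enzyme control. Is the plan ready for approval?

Her first list will be sound, but she should expect about half of the second to be wrong. In tagged digests of this heparin, many 3-O-sulfated tetrasaccharides escape glycuronidase although their terminal 2-position carries no sulfate. Her control cannot reveal this, because they escape even while ΔIIs-IIsglu is consumed completely.

The assignment should rest on a third aliquot, treated with Δ4,5 2-O-sulfatase. She should bring 100 µL of tagged digest to 400 µL with 5 mM sodium phosphate at pH 7.0, add 20 milliunits of the enzyme and allow 24 hours at room temperature. Against the untreated profile, a truly 2-O-sulfated species will diminish as one 80 Da lighter builds up. That product often enlarges a peak already present, so she must compare areas as well as look for new signals. Conversion of ΔIs-IIsglu will verify the sulfatase, and anything untouched by both working enzymes should be listed as probably having a free 2-OH.

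Approve the plan once sulfatase conversion is required for every entry on the 2-O-sulfated list.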